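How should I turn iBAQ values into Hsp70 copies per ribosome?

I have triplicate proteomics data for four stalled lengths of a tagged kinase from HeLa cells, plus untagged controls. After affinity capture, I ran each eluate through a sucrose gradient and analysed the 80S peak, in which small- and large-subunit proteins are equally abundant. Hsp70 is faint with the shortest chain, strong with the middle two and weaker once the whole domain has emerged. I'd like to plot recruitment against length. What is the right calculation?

Best answer: Ordinary normalisation to the ribosome will do the job.

That calculation can mislead when a stringent wash has stripped away the 40S. Hsp70 may then bind newly uncovered proteins on the 60S and be wrongly credited to the chain. You analysed an 80S peak with both subunits equally represented, so your particles have no such exposed face, and you can proceed normally.

1. Within each run, average the iBAQ values of the reliably detected large-subunit proteins. Use the same set throughout, so that the denominator is comparable between samples.

2. Calculate occupancy as Hsp70 iBAQ divided by that average. Raw intensity alone would confuse recruitment with differences in ribosome yield. Hsp70 family members share peptides, so report them as a group unless unique peptides separate them.

3. Do the same for the kinase, counting only the theoretical peptides in each truncated construct. A value near one means that copies per ribosome approximate copies per chain.

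4. Look at Hsp70 in the untagged controls processed from equal input. Compare intensities directly here, because those samples contain too few ribosomes to give a meaningful ratio.

5. Plot every replicate against chain length, along with the mean. Remember that the tunnel hides roughly the last 30 to 40 residues when you mark which parts of the kinase are available.

6. Describe the absolute values as approximate, since iBAQ is better at comparing one protein across samples than at giving exact stoichiometry.

The rise and fall you describe fits the standard interpretation: Hsp70 is recruited as an incomplete domain emerges and is released as folding buries its sites. Report it as length-dependent association with the stalled chains. Some chaperone will have dissociated during capture and centrifugation, so it is reasonable to add that the recovered amounts probably underestimate what was bound at lysis.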